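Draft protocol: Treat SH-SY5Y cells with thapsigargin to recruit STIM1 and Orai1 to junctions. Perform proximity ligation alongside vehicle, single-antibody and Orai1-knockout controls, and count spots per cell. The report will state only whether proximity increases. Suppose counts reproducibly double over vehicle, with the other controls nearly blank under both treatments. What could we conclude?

Comments: Nonspecific antibody binding is the usual worry, but blank knockout and single-antibody controls would answer it.

The plan also counts objects as their contents converge, and unresolved neighbours get counted once. STIM1–Orai1 spots can enlarge without multiplying, perhaps for that reason. Because labs vary, anyone interpreting a flat count should check count, area and intensity in their own controls.

Here, though, the supposed count rises and only the direction matters. Merging in stimulated cells could shrink that rise, but could not create it. The conclusion would stand, so proceed:

1. Process all groups together with equal amplification times.
2. Count spots per cell at one threshold.
3. Compare thapsigargin with vehicle across independent experiments.
4. If counts rise as supposed, report increased proximity.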